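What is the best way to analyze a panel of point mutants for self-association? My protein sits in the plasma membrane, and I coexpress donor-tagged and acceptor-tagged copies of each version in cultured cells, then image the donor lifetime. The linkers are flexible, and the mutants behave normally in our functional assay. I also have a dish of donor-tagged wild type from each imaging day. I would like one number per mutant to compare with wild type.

Use E(v) = 1 − τDA(v)/τD(v), where both amplitude-weighted lifetimes belong to variant v, measured with acceptor (DA) and without it (D). This means adding a donor-only dish for every mutant on every imaging day.

Your wild-type dish is insufficient because even a functionally silent, distant mutation can move the donor's baseline by an amount rivaling FRET itself. You would misread that movement as altered association. Evidence on how widespread this is remains thin, so compare your own donor-only dishes under matching conditions. Share a reference only once they agree to well within the difference you want to detect.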